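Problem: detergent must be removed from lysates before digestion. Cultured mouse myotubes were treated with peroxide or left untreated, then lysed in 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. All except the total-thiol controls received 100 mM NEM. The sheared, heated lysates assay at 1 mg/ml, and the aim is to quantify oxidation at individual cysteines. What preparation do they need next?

The usual move is to raise the pH above 7 for SP3 bead cleanup, but this needlessly encourages oxidation of unblocked thiols. Like charges and native solubility predict capture poorly once protein is denatured and ethanol is added. Even albumin should leave under a tenth unbound in this buffer, and NEM is compatible.

Stay at pH 6.0. Give 200 µl of lysate five minutes with 40 µl of carboxylate magnetic beads (50 µg/µl), then five with 400 µl of absolute ethanol. Separate, save the supernatant to confirm capture, and rinse twice in 80% ethanol.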